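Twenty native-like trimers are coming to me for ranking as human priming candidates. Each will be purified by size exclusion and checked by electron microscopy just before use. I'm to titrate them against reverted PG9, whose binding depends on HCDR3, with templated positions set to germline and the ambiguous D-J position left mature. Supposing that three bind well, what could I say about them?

Aggregates would be the first objection at lab meeting, but fresh purification and microscopy cover that.

I'm less comfortable treating an edited copy of one exceptional performer as an ordinary beginner. Anything left unedited may be part of why it excelled, and beginners that arise independently needn't have it.

Leaving that junction position mature is therefore a real choice. Partly reverted PG9 can bind native-like trimers that its repertoire-informed germline doesn't detectably bind, probably because the common residue, together with a germline neighbor, pushes an envelope glycan aside. My three hits would be binders of this construct, and might be poor primers.

To say more, I need a germline representing what vaccinees commonly make. The way to get it is to search deep repertoires from several unexposed people for PG9's D-J junction, spacing preserved, with a wildcard at that position, and take the most frequent residue after counting each clonotype once per donor. For PG9 that gives tyrosine, neither the mature residue nor the D-encoded one. I'll screen with the tyrosine version even if I lose all three hits, and try any survivors against varied natural junctions.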